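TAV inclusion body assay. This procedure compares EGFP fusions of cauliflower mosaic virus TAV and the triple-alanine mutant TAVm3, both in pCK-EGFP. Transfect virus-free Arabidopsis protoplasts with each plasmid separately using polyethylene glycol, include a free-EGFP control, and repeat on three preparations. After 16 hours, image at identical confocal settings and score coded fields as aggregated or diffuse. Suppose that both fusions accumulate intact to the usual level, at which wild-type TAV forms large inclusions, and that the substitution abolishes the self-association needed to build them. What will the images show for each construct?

Scoring a fluorescent fusion as aggregated or diffuse relies on the protein being intact, being abundant enough to assemble, and needing no partner that the test cell lacks. TAV suits this approach because it is itself the matrix protein of the viral inclusions and can build them without other viral products. Arabidopsis is also a host of the virus, and the wild-type fusion is stipulated to form inclusions at this expression level.

A mutant could look diffuse merely because less of it accumulates, or because cleavage releases free EGFP. Either would require a substantial shortfall of intact fusion relative to wild type. Here both accumulate intact to the usual level, so neither explanation applies. Transfection will still vary from cell to cell, but that variation affects both constructs.

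The diffuse category is easiest to recognise in flat cells with evenly spread cytoplasm, which protoplasts lack. Their vacuole and chloroplasts squeeze soluble protein into a rim, strands and pockets that can look patchy, and chlorophyll adds its own fluorescence. To confuse the score, those pockets would have to resemble large, compact, intensely bright bodies. They generally do not, chlorophyll is spectrally separable, and free EGFP shows what a soluble protein looks like in the same geometry.

The images should therefore show wild-type EGFP-TAV in large, bright cytoplasmic inclusions, often with smaller foci and comparatively little diffuse signal, and these fields will be scored as aggregated. EGFP-TAVm3 should lack large inclusions and spread through the cytoplasm, outlining the vacuole and chloroplasts, and will be scored as diffuse. Its peak brightness will be lower because the same amount of protein occupies more volume. Some nuclear signal is possible because TAV can shuttle through the nucleus. Free EGFP should be diffuse throughout both cytoplasm and nucleus.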